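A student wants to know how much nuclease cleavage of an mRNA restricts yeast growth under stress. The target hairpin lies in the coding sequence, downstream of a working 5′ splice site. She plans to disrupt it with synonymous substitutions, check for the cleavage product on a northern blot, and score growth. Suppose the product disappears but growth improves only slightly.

**Does this make cleavage unimportant?** No. In budding yeast BDF2, a synonymous hairpin edit leaves no detectable Rnt1p product, yet creates a 3′ splice site that cells use. It rescues cells lacking BDF1 in 0.6 M NaCl less than a four-codon deletion does.

**Will her gene behave likewise?** That isn't established, but her blot cannot exclude it.

**What should she do?** She should grow a small in-frame deletion beside the substitution, where rescue is clear but unsaturated. A gap flags an effect specific to one allele, without saying which. If they agree, she can use the substitution.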